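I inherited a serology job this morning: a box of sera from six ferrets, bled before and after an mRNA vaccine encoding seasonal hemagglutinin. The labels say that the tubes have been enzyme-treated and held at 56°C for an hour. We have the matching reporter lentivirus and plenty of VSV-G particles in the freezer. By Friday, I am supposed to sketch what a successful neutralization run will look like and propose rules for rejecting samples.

I am tempted to draw VSV-G as a horizontal line, since these animals never met VSV. But they are ferrets, and their serum can neutralize VSV-G nonspecifically even after heat and receptor-destroying enzyme. That line might sag at the concentrated end, and my rule would throw out usable sera. With mice, either VSV-G or the RD114-derived RdPro would do. Here I should request RdPro first.

The evidence is slight, so I will try both on several paired bleeds, from the strongest serum down, with our actual cells, backbone, and treatment. For each virus I need 100 × (serum reading − background) / (no-serum reading − background). A usable control should sit near 100%, within no-serum scatter, with no dose trend. My sketch and rules must wait for that.

A VSV-G dip will not disqualify a titer if RdPro holds and the prebleed spares the target. If both controls dip, I will look for toxicity or general inhibition. Should RdPro be unavailable and VSV-G inhibited, I will normalize to no-serum wells and judge specificity from each animal's prebleed.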